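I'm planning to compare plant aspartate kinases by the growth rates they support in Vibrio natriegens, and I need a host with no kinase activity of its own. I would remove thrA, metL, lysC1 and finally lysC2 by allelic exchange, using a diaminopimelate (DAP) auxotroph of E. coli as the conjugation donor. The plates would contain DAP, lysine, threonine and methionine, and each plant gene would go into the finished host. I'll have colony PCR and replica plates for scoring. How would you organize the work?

The main change is to put a working kinase in before the final deletion, and to test feeding alongside it. In V. natriegens, removing the last active aspartate kinase yields no mutants on 0.25 g/L DAP, even with your three amino acids and ectoine. Switching to NT-CRISPR doesn't help. Nobody knows the cause, and the evidence is sparse and confined to DSM759 Δdns.

1. Treat lysC2 as the last active gene in your order. The annotated lysC3 won't cover for it.

2. Make the first three deletions. These mutants need no DAP, so getting them doesn't show that feeding works. Keep your order, because a strain relying on LysC1 alone fails on mineral medium when lysine is added to threonine and methionine.

3. Build a plasmid expressing a kinase known to be active, such as native LysC2. Leave out the homology arms, and any guide target if you use CRISPR.

4. Arrange to exclude the donor, which grows on DAP and can pass for your mutant. Give the recipient a kanamycin-resistance helper plasmid and select with 250 µg/mL kanamycin.

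5. Attempt the lysC2 deletion in parallel in the complemented triple mutant and in an empty-vector version supplied with DAP, lysine, threonine and methionine.

6. Identify deletions by PCR specific to the chromosomal locus, and replica plate the fed candidates with and without DAP.

If the fed strain produces verified, DAP-dependent mutants, you can use your intended host. If neither strain produces mutants, examine the editing and the plasmid's expression, bearing in mind that prior complementation is routine for essential genes but unproven here. If only the complemented strain produces them, you haven't proved that DAP can't enter, but you do have a route. In that case, keep those mutants, and try each plant gene by installing it in the triple mutant before deleting lysC2.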